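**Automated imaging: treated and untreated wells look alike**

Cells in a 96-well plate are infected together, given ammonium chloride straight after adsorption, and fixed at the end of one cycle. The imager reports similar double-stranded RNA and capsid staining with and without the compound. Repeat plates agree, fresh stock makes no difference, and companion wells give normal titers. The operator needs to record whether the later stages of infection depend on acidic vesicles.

**Possible cause:** Every measurement shares one dosing schedule. An inhibitor present throughout can leave yield intact, yet sharply reduce RNA, capsids and titer when introduced during rapid growth. Cells might adapt to long exposure, or a sudden pH change might itself do harm. Neither explanation is established, and nobody knows how common the pattern is.

**Action:** Changing when the compound first reaches the cells, in step 2, matters most.

1. Run a synchronized, untreated time course and find where RNA and titer rise exponentially.
2. Assign separate wells to receive the same dose just after adsorption, before the rise, at its midpoint, at its end and on the plateau. Keep intervals around the rise below a sixth of the cycle, because sensitivity can disappear that quickly. Give controls identical medium changes and stop all wells together.
3. Collect extra wells at each addition, so you can tell stalled accumulation from loss of existing material.
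4. Plot log10(treated/control) against start time for staining, RNA and titer. Zero means no change, and −1 means a tenfold drop.
5. Examine entry separately by binding virus in the cold, warming briefly with the compound and washing it out. Slow entry can explain a temporary lag.
6. At any sensitive time, image replication sites, separate empty from full capsids on gradients, and check maturation cleavage on gels.

**Verification:** Measure vesicle pH in that window after both prolonged and fresh exposure. Acidity returning only with prolonged exposure would support adaptation. Repeat the additions with bafilomycin, which acts differently. Before blaming assembly, measure viral protein synthesis and compare with a replication inhibitor, since poor translation also depletes new capsids.

**What to record:** For now, enter "endpoint unchanged under continuous treatment; requirement unresolved." Change this to "dispensable" only if all the additions do nothing despite confirmed neutralization.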